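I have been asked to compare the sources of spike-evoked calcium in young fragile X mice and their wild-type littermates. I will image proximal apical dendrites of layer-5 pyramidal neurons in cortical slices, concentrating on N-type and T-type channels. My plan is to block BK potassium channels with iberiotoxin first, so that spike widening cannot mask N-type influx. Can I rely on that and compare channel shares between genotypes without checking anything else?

For exposing N-type influx in ordinary mice at this site, yes, it works. N-type block alone removes BK activation, widens the spike and raises calcium. After BK block, it lowers calcium by roughly a fifth. But that fall describes an already broadened spike, so it need not equal the normal share.

Iberiotoxin also does nothing for my T-type question. ML218 plus NNC 55-0396 reduces spike height along with calcium, and how much of that loss is T-type influx remains open.

Labs working in other preparations get different results, and I cannot assume the mutants match their littermates. In each genotype, I need voltage imaging where I measure calcium, comparing height and width before and after every blocker and vehicle. Only a selective block that lowers calcium and preserves the spike gives an approximate share.

For N-type, I will apply 1 μM iberiotoxin locally, add 1 μM ω-conotoxin-GVIA, and report any fall from iberiotoxin alone as influx under BK block. Wherever a blocker alters the spike, I will compare the genotypes by drug-sensitive fraction.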